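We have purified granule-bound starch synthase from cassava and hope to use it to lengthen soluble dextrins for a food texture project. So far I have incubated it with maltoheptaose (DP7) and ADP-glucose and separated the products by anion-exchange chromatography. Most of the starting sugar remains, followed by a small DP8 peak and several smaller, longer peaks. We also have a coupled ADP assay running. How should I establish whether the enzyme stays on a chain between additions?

Your only acceptor is seven glucoses long, which is an awkward length for this kind of enzyme. Its barley counterpart looks distributive on short chains, accumulates DP7, and appears processive from about DP8, where activity roughly triples. Products that react faster than their precursor can form a tail even if they are always released. The barley threshold is inferred from product profiles, without direct evidence of retention, so locate any cassava threshold yourself.

1. Use your ADP assay to compare initial rates on every available length, with 10 mM acceptor and 1 mM ADP-glucose. Look for a jump, and obtain relative rates at subsaturating acceptor for modeling.

2. Pick an acceptor at or beyond the jump, provisionally DP8 to DP10, and run maltotriose beside it. This choice matters most, because it lets you see both sides of the change.

3. Mix 5 mM acceptor with 7.5 mM ADP-glucose. Sample from a few percent conversion until the donor runs out, allowing maltotriose several times longer. Discard later samples, since ADP can drive the reverse reaction. Growing peaks below the starting length warn of this.

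4. Simulate release after every addition with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the molar concentration of length n and k(n) is its relative rate. Keep k constant past your longest measured acceptor, then vary that assumption. Compare both reactions with the simulation at equal glucose incorporation.

5. Look for an early tail exceeding the prediction while the starting acceptor still outweighs its first product in molar terms. Include soluble starch synthase I as a distributive control.

6. For the long acceptor, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity, which ADP rates alone cannot establish.

Give a separate verdict for each length, and repeat the test if your dextrin mixture will contain amylopectin.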